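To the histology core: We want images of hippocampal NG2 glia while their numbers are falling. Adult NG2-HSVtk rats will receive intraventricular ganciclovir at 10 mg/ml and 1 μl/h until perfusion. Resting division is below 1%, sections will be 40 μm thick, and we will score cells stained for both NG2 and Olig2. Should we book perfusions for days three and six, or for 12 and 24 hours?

Reply: The usual concern is mistaking NG2-positive pericytes or debris for glia, but your Olig2 stain takes care of that.

What matters more is that the killing continues while the population reacts to it. If cells become vulnerable by dividing, and divide when their neighbours disappear, the decline can feed itself and finish much sooner than resting turnover implies.

Your NG2 glia replace lost neighbours, and those that try will probably be killed in turn by the drug still arriving. Days three and six could both fall after the event, giving you two sets of slides with almost nothing to photograph.

Please book 12 and 24 hours. Your pump delivers 240 μg a day, at which you should expect roughly 85% of these cells to be gone after one day and more than 99% after two. One-day counts vary widely between animals, so keep both early slots and include vehicle controls. Because other labs report mixed results, send us a small first batch before committing the cohort. We will count each hemisphere separately and check that your times really bracket the decline.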